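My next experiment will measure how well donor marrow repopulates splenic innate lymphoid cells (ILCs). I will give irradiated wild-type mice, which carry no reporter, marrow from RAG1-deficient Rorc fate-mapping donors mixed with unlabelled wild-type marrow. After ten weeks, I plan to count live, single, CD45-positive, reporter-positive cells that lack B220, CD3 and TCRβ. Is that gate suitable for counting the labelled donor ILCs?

T cells acquire the Rorc fate label just as these ILCs do. When reporter marrow can produce T cells, some pass CD3 and TCRβ exclusion and inflate the count, making an additional CD5 gate necessary.

Your reporter, however, comes only from RAG1-deficient marrow, which cannot produce mature T cells. Any T cells from the host or the wild-type marrow are unlabelled, so the reporter gate removes them however faintly they stain for CD3. Use the gate you proposed, and report the result as labelled donor ILCs.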